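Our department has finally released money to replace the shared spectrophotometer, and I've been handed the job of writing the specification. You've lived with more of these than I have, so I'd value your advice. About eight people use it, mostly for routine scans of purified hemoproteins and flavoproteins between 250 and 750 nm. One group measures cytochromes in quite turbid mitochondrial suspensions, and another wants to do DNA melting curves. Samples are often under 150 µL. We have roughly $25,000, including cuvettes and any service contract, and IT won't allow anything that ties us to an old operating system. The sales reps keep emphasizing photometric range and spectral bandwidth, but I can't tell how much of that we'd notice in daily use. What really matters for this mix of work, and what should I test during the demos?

Sample handling will matter most. I'd specify a double-beam instrument with a Peltier holder, an in-sample temperature probe and good collection of scattered light. Get quotes on the Shimadzu UV-2600i, Jasco V-750 and an Agilent Cary, including accessories, since these may break the budget.

A 1 nm bandwidth resolves reduced cytochrome bands, and linearity to about 3 absorbance units is plenty. Pay instead for low stray light and a stable baseline. The mitochondria are your hardest job, needing the cuvette close to the detector or an integrating sphere. If you can't afford both a sphere and a Peltier, buy whichever will get weekly use and borrow the other.

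At the demos, run a reduced minus oxidized spectrum of real mitochondria and look for clean bands near 550, 562 and 605 nm. Melt a known duplex twice at your usual volume, checking for evaporation and Tm agreement within about 0.5 °C. Refill a microcuvette five times to test reproducibility, watch an hour's drift, and look for steps at the lamp change, usually near 340 nm. Let an occasional user scan and export unaided.

Reserve about $2,000 for black-walled quartz microcuvettes, including stoppered ones, and match their window height to the beam. Get Windows 11 support, CSV export and service costs in writing, and make acceptance conditional on repeating your demo tests.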